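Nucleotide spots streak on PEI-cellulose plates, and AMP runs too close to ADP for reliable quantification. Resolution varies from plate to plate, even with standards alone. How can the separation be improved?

Since standards alone vary, the likeliest cause is the plates, which carry impurities and deteriorate with storage. Prewashing them is the first thing to try, followed by tighter control of loading and development.

1. Run each plate to the top in deionised water, dry it fully in cool air, and later develop it in the same direction. For stubborn streaking, wash in 1 M NaCl and then thoroughly in water. Store plates sealed at 4 °C in the dark, let them warm before opening, and discard badly yellowed ones.
2. Spot only 0.5 to 1 µL, about 2 cm from the bottom, without scratching the layer. A few nanomoles of each standard is enough to see under 254 nm light. Overloading and salt both cause tailing, so make standards in water and dilute salty samples. EDTA in slight excess over magnesium helps with reaction samples.
3. Match the solvent to the pair you need. Strong phosphate carries both AMP and ADP far up the plate and can crowd them. Try 1 M formic acid with 0.5 M LiCl, which should put AMP well ahead of ADP and leave ATP near the origin. If both run too high, reduce LiCl to 0.25 M.
4. Use fresh solvent about 0.5 cm deep in a sealed tank equilibrated for 30 minutes. Develop for 15 cm or more, keeping lanes away from the edges.

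For a quick diagnosis, cut one sheet into strips and compare washed with unwashed in both your present solvent and the new one. Spot fresh AMP and ADP separately and together, because degraded ADP contains AMP and can mimic poor separation.

If washed strips still streak with lightly loaded standards, try another plate lot. If that fails, anion-exchange or ion-pair HPLC separates these nucleotides well. When quantifying plates, express each spot as a fraction of its lane total to cancel spotting errors.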